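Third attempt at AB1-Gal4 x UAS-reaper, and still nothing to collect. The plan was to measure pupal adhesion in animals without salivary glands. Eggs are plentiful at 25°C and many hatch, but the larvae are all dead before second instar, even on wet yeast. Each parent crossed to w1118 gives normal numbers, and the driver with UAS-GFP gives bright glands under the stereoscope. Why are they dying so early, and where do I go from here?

AB1-Gal4 is probably driving reaper in an essential tissue outside the glands. Expression too faint for a stereoscope can still kill cells. Your controls clear both parent stocks, and glandless larvae can pupariate on wet yeast.

I'd switch to GawB-derived hsp70-Gal4, which is active in the glands without heat shock. Check its specificity with GFP, then cross to UAS-hid with UAS-GFP. Rear on fresh, moist yeast paste at 25°C, since 30°C or above can induce Gal4 everywhere. Pilot the yield and dissect wandering larvae to check the ablation.

Sgs3-Gal4 is another option, but comes on with glue production, so include Sgs3-GFP to reveal residual glue. If glands persist, use reaper and hid together.

AB1 with tub-Gal80ts, shifted from 18 to 29°C in early third instar alongside controls, may still kill. If so, G-TRACE can reveal expression elsewhere. RNAi against glue genes is a good fallback, and tests adhesion with the glands intact.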